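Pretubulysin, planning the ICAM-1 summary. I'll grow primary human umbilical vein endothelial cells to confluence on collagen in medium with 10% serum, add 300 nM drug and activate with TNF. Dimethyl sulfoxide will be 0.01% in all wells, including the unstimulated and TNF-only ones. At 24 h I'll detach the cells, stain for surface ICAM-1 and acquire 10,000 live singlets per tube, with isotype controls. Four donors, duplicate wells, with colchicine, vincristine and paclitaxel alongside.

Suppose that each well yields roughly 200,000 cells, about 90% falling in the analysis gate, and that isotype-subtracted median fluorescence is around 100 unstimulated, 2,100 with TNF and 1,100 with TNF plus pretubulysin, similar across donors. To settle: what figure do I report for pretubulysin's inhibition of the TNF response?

The quantity I want is the fraction of the TNF-induced increase that the drug removes, so the unstimulated level has to come off both stimulated values. Isotype background is already subtracted, and solvent is matched across all wells.

TNF alone raises the signal by 2,100 − 100 = 2,000 units. With pretubulysin, the rise is 1,100 − 100 = 1,000 units. Half of the response remains. Comparing 1,100 directly with 2,100 would give 48% inhibition, but that describes total surface ICAM-1, including the basal amount.

Could 24 h with a microtubule drug simply be killing the cells? For that to account for a halved median, I would expect substantial detachment or a large dying population, which would show up as a lower yield or fewer events in the live gate. Instead, drug-treated wells give the same roughly 200,000 cells as the controls, with about 90% in the gate. The readout is also fluorescence per live cell, so losing a few cells would not itself lower it. This fits the biology, since confluent endothelial cells divide little and are much less vulnerable to mitotic arrest than growing cultures. Toxicity is not a credible explanation for an effect this large.

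For the summary, I'll average the duplicate wells and calculate inhibition separately for each donor as 100 × (TNF − TNF with drug) / (TNF − unstimulated). I'll then give the mean and standard deviation with n = 4, showing the individual donors as points. Colchicine, vincristine and paclitaxel get the same calculation against the same donor's controls, and the recovery and gating figures go in the legend.

The figure to report is that 300 nM pretubulysin inhibits TNF-induced surface ICAM-1 expression by about 50% at 24 h.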